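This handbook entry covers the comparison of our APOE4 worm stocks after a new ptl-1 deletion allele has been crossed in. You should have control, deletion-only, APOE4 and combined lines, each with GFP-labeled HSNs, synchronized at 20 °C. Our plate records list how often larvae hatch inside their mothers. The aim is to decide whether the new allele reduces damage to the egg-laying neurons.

Most newcomers measure somas first, but ptl-1 deletion alone alters their appearance.

1. Start FUdR at mid-to-late L4, because internal larvae may deform neurons.
2. On adult day 3, calculate the fraction of proximal axons showing extra corners, atypical diagonals or anterior hooks. Despite resembling miswiring, these increase with adult age.
3. Tally blebs, beads and losses separately, since their occurrence varies. Verify losses with Nomarski optics, because GFP dims.
4. Check that both tallies follow internal hatching in unsterilized siblings, because support comes from only one laboratory.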